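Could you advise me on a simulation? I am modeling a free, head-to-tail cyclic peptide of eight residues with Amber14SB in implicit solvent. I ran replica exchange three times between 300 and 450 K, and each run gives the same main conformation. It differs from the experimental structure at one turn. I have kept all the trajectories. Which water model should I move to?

Matching trajectories can arise because every run faces the same barrier: escaping a ring conformation may require neighboring ψ angles to flip together, which can be rare even at 450 K. Keep your solvent for now. Check whether the angles at that turn cross repeatedly in both directions. Then separately try a hotter ladder, simulated tempering and Amber96 ψ parameters. If extra heat depletes your conformation at 300 K, suspect trapping. Blame the model only if it dominates despite reversible crossings. For prediction, cluster equal samples from different protocols, since wrong basins tend to differ while the native one recurs.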